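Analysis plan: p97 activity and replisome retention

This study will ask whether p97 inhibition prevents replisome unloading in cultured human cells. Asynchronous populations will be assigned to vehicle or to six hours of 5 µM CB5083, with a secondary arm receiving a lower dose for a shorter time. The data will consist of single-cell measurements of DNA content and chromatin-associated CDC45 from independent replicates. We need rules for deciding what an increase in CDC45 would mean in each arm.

Similar DNA profiles will not be accepted as evidence of normal cycling. The main treatment lowers DNA synthesis and causes a pronounced S-phase delay while leaving the profile apparently unchanged. We will therefore quantify progression before interpreting CDC45.

1. Dedicated cultures will receive 10 µM EdU for 30 minutes. They will then be washed and given inhibitor or vehicle, so that the tracked population is defined before the drug can act.
2. We will collect these cultures at time zero, at the CDC45 endpoint, and when vehicle cells complete S phase, at around eight hours.
3. Analysis will be restricted to single, undivided, EdU-positive cells. Each sample's position will be calculated as (mean DNA signal − G1 peak)/(G2 peak − G1 peak).
4. Advance will be defined as position at harvest minus position at time zero. The difference in advance between inhibitor and vehicle within each replicate will be our principal cell-cycle control. We expect treated cells to remain in early to mid S as controls finish.
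5. A second set of cultures will receive 10 µM EdU only during the last 20 minutes. We will compare EdU intensity per S-phase cell and the proportion of cells positive for phospho-histone H3. Both are expected to decline in the main arm.
6. CDC45 will be summarized separately for S and G2 cells. In the main arm, it will be shown alongside the measured advance, and any excess will be described as compatible with failed unloading but probably including stalled forks.
7. The secondary arm, which uses a different dose and duration, will first be assessed with the final EdU pulse, the mitotic count and the DNA profile. If incorporation or mitotic fraction falls, we will run steps 1–4 before interpreting its CDC45. If the profile visibly shifts, we will report disturbed cycling. If all three are normal, we will take excess CDC45 in G2 as support for failed unloading.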